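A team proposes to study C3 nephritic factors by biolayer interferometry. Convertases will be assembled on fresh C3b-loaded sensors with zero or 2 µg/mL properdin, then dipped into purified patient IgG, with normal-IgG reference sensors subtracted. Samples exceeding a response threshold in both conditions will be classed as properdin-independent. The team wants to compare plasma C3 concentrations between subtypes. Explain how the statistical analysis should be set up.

Nonspecific IgG binding is the familiar concern, but the reference subtraction addresses it. More important is the grouping variable, a binary call made at a single concentration of a modifier. A threshold cannot distinguish a slightly reduced response from a heavily reduced one that started high, and binding under those conditions need not reflect function in the body. No later statistics can recover the lost distinction.

The chosen properdin concentration is below that in circulation. In ELISAs at this level, antibodies that stabilize in serum only under properdin blockade often remain positive. They probably compete with properdin, although this is unproven. The same misclassification should be suspected on sensors. It would put inhibited antibodies into the independent group and could dilute any real difference in C3.

The analysis should therefore not equate continued binding with independence. Define the groups beforehand from convertase time courses in patient serum mixed equally with normal serum, with and without a properdin inhibitor. Divide late lysis by that of matching pooled normal serum, and set each cutoff at the healthy-donor mean plus three standard deviations. Samples positive both ways are independent, and those positive only under blockade are inhibited. Titrate properdin on the sensors at zero, 0.5–4 µg/mL and higher, which should reveal whether inhibited samples lose binding sooner. Treat these curves as support, and compare C3 between the functionally assigned groups.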